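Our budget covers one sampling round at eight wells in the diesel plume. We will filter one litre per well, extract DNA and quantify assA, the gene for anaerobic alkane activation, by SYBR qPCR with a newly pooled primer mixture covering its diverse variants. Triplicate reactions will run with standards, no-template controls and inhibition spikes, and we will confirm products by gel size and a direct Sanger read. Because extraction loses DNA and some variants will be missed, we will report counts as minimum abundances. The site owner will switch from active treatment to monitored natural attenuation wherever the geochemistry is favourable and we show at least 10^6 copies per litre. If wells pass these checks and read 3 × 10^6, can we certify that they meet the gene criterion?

A reading of 3 × 10^6 meets the criterion provided I am not overcounting by more than threefold. Extraction losses and missed variants push the count down, but it is only a minimum if nothing pushes it up further.

The no-template controls cover reagent contamination, the spikes cover inhibition, and triplicates should expose scatter approaching threefold, which is about 1.6 cycles. That leaves what the fluorescence represents.

SYBR counting works when the primers make one product and the standard amplifies like the sample. Here I have a new primer pool acting on a whole community's DNA. The assA gene belongs to the glycyl radical enzyme family, whose other members are common in anaerobes, so broadening the primers risks amplifying relatives as well as unrelated DNA. SYBR would count all of it, and a no-template control contains none of that background.

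Would the product checks catch this? The gel reveals dimers and products of the wrong length, but one band can hold many sequences. Direct Sanger sequencing suits a single template, whereas I expect a mixture even when the assay works. A clean assA trace would be real evidence that one variant dominates the final product. A mixed trace with a recognisable assA match could also pass, though, without telling me whether assA makes up the third I need.

Even with the right product, I have a calibration problem. Each variant meets a different concentration of matching primers, so the standard may amplify less well than the variants in a well. Per-cycle gains of 1.8 for the standard and 1.9 for the sample would inflate the count nearly fourfold over 25 cycles. A true 8 × 10^5 would then read about 3 × 10^6, with a correct band, a correct sequence and normal spike recovery.

Neither error has been shown to occur, but together or separately they could consume the margin, and treatment would stop on the result. Both can be tested on the same extracts without another sampling round.

I would not certify on these checks alone. I would first deep-sequence the amplicons from each candidate well to estimate the assA fraction, then recalibrate against quantified templates of the dominant variants, certifying only where the corrected count, allowing for uncertainty, still exceeds 10^6 per litre.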